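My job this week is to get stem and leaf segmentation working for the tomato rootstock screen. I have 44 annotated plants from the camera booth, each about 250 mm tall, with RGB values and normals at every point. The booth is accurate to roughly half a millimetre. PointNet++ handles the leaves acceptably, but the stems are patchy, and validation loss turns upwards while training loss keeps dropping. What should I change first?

Each point carries colour and orientation as well as position, so I can scramble its position and still leave clues to its organ. That probably pushes the network away from memorising layouts, although the explanation is unproven. My instinct would be half a millimetre of jitter, but that is only 0.002 of plant height and may achieve nothing. I should be exploring centimetres.

I will set aside validation and test plants, normalise heights to one, and calculate normals first. The training loader will draw new, independent Gaussian offsets for every coordinate, leaving colours, normals and labels alone. I must switch off clipping, or the large settings will be silently capped. Evaluation clouds get no noise.

My grid is σ = 0, 0.02, 0.04, 0.08 and 0.12, extended if the score is still climbing. The upper settings will look like fog, which is no reason to drop them. I will average stem F1 across seeds, pick from the plateau, and check that validation loss stops turning upwards. The evidence for this is limited, so the test plants get the last word.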